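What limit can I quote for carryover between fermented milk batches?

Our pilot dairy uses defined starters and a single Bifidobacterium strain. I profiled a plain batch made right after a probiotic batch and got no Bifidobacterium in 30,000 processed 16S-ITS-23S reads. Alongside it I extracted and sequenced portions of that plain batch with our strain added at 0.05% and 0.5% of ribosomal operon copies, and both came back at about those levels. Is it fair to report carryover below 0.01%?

Your spiked portions settle this, because they put the very strain you are looking for through the whole procedure in the same product. It came back in proportion, so its recovery relative to the community, r, is about 1.

The usual calculation therefore applies. With zero hits in N reads, the 95% ceiling is approximately 3/(N × r), which here is 3/30,000, or 0.01%. Write: "The production strain was not detected, with an approximate 95% upper limit of 0.01% of bacterial operon copies," and give the spike recoveries beside it.

I would answer differently if you were screening for unknown wild bifidobacteria. With unmeasured recovery, long ribosomal amplicons can miss a genus present at 10% or more while picking it up in other samples, and a large read count offers no assurance. Carryover of your one tested strain raises no such concern.

Experience with these workflows differs from lab to lab, so check the spikes again whenever your culture, primers or analysis settings change.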